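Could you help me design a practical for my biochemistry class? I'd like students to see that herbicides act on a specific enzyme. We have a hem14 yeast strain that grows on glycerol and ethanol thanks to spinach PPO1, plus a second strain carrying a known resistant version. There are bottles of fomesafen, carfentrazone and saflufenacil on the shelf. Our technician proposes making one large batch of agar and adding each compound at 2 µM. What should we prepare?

Give each herbicide its own pH and a much higher dose, and confirm before class that it stops the sensitive strain. At 2 µM both strains will probably grow, since intact yeast can withstand hundreds of times the enzyme's IC50.

From 100 mM DMSO stocks, add 5 mL of saflufenacil per liter of pH 3 agar, giving 500 µM. Add 1 mL of carfentrazone per liter of pH 6 agar, giving 100 µM. Acid helps the first compound and weakens the second, which is why a common batch serves you badly. Acidify only after sterilizing and cooling, or the agar may not set.

Those recipes have only narrow, qualitative support, so rehearse with half, full and double doses at both pH values, using the students' inoculum. Adopt whichever condition nearly eliminates the sensitive strain. Give every bench matching solvent-only plates, on which both strains should grow.

Leave fomesafen out unless it passes the rehearsal. It kills plants but may do nothing to yeast at either pH, and students would mistake that growth for resistance.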